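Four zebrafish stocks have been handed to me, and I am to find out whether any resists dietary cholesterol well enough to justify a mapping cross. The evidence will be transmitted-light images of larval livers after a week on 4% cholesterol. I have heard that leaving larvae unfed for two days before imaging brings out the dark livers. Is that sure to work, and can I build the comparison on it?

Yes, it works in zebrafish larvae on this diet. After a 48-hour fast, nearly all cholesterol-fed livers are dark and control livers are clear. A day earlier, fed or fasted, somewhere around a quarter to a third still look clear. Those are just the animals I might wrongly call resistant, and I could waste months crossing their relatives.

The extra day of age may contribute, although fasting is the likelier cause. I do not need to settle that, because the schedule includes both. What I do need is a first look at each of my stocks, since the several in which the pattern holds all come from work in one lab.

I will begin with one clutch per stock, split between two foods. One will contain 4% added cholesterol by weight, and the other will be made the same way without it. Both get fed twice daily from 6 to 13 days post fertilization. After the last meal I will clear out the leftovers, wait the full 48 hours, and image on day 15. Every stock must get the same interval, or I could create a stock difference through scheduling alone.

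Exposure and white balance will stay fixed. With stock and diet hidden, I will call each liver dark or clear and normalize its mean gray value to adjacent muscle. Then I will compare each cholesterol group with its own siblings.

Where almost all cholesterol-fed larvae are dark and controls are clear, the schedule is confirmed and the stock is susceptible. Where the split is less clean, I will check how the food was prepared and whether those larvae eat it, and stain with Oil Red O before raising more.

I will build the comparison on the 48-hour fast, and propose a cross only for a stock that eats normally, stays clear across further clutches, and shows little liver lipid.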